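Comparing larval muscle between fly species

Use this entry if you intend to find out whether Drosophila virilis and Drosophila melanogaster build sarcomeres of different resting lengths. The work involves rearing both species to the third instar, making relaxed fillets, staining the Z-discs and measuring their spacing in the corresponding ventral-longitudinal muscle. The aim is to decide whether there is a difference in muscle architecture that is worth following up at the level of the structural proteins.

Equal stage does not guarantee equal size. In melanogaster, relaxed sarcomeres in these muscles tend to be longer in larger larvae, most likely even within the last instar. Not all labs get the same result, and the trend cannot be assumed for another species, so steps 3 and 4 matter most.

1. Rear both species uncrowded, and collect them at a comparable point in the third instar. Age could be what underlies the trend, and it is unknown whether size differences from crowding behave the same way. Avoid Tubby stocks, because their sarcomeres are short.

2. Fillet about 20 larvae of each species, from small to large, with one relaxing and pinning routine. Stretch lengthens both the fibre and its sarcomeres, so uneven pinning can create a trend of its own.

3. Graph sarcomere length against fibre length in one identified muscle, fitting each species separately. This shows whether the relationship exists in your animals and whether the slopes are alike.

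4. Calculate slope × difference in mean fibre length between the species, trying both slopes if they disagree. The product estimates the sarcomere difference that size could give unaided.

5. If the product is appreciable beside the difference you care about, compare fibres within a length range that both species occupy. This is a practical choice, with no proven advantage over others. Repeat step 4 within the range to confirm that the leftover contribution is small.

6. If the species differ consistently in fibre length, try including it as a covariate, and give the results with and without it. The quality of this correction is uncertain, and it can conceal a true effect if longer sarcomeres are what make the fibres longer.

Use the plain same-stage comparison when step 4 gives a clearly negligible value. In every other case, complete step 5 or 6 before claiming that the species build their muscle differently.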